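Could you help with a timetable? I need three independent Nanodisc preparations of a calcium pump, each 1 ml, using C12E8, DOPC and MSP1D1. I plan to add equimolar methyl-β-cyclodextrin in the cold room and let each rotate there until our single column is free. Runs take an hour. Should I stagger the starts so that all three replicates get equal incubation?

Before fixing the timetable, notice that you trigger a fast change under conditions that slow molecular rearrangement. If ordering falls behind such a change, equal waiting times may just give equally poor products. Cyclodextrin probably takes up detergent faster than cold lipids can exchange. Empty discs come out fewer and more heterogeneous, and although the penalty with a pump inside is unknown, your replicates could all share it.

Build the schedule around a short warm step, because fluid DOPC alone doesn't ensure good assembly, and extra hours in the cold are no dependable substitute. Check on an aliquot that turnover survives the warming. Then start the preparations an hour apart, giving each 5 minutes of prewarming at 30 °C, cyclodextrin in one portion, and 15 minutes more at 30 °C. Follow with 20 minutes at 100,000 × g and 4 °C, and load the cold column.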